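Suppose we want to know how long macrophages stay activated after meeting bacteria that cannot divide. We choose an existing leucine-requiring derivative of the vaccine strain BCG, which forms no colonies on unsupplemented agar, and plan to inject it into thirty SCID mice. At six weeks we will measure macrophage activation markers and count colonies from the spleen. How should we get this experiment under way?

A colony appears when a bacterium finds everything it needs on the plate. A blank plate therefore tells you about that agar, and a mouse may be more generous.

We know this matters for Toxoplasma, whose uracil auxotroph OMP multiplies in Rag1−/− mice and kills them in two to three weeks while still needing uracil. Our pairing is new to us, so we begin with eight animals.

Give the intended dose, by the intended route, to four SCID mice and four matched wild-type mice. Set humane endpoints and watch beyond day 21, here for the full six weeks, since BCG grows slowly. Count bacteria in any mouse that sickens. Because our question assumes no division, add animals for scheduled counts early and late. Wash the recovered bacteria and plate them with and without leucine.

Growth without leucine means we replace the stock. Illness or rising counts with the requirement intact means we change strain or dose and repeat the pilot. If the mice stay well and counts do not rise, we inject the thirty.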